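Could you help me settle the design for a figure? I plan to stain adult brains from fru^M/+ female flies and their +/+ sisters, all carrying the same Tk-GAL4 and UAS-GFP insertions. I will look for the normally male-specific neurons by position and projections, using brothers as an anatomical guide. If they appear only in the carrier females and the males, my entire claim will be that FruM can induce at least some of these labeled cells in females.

Your cross suits that claim. The second fru allele matters when you ask whether FruM produces the whole male set. For unknown reasons, fru^M/+ females show only part of it, while fru^M over the fru^4-40 deficiency gives all of it. You are claiming only "at least some," and incomplete transformation cannot undo a positive result. Your labeling tools also lie outside fru, so they add no further allele. Stain and image the groups alike, confirm the cells' identity, and go ahead with fru^M/+ females and their sisters.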